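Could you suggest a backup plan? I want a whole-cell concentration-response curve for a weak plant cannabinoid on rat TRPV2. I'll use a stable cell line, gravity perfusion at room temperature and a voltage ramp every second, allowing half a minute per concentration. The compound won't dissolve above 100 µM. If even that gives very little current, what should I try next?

You have a feeble stimulus that you can't increase, and a short window in which to watch it act. In that position a low reading may mean a small response, an unfinished one, or both, and curing the first can leave the second untouched. TRPV2 can have both troubles, though nobody knows why. Repeated applications or warming alone help little. Prior heat activation boosts the current greatly, but at room temperature it may go on growing for minutes, so your half-minute points would lie too low and bend the fit.

I'd combine priming with warmth. After break-in, hold at −70 mV without agonist and heat once to about 60 °C, looking for steep inward current near 55 °C. Cool to 42 °C, below that threshold, and stay there. Take a baseline, then apply 10, 30, 60 and 100 µM. Your compound may behave differently from the one this method rests on, so see that each response flattens before switching.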